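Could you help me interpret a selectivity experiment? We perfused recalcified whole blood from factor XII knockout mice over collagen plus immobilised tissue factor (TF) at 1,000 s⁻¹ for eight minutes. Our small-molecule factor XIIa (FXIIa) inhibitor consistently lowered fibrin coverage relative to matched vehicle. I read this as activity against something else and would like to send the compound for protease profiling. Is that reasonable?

Send it for profiling, starting with thrombin and factors Xa, XIa and VIIa. Your mice have no factor XII, so the compound cannot be lowering fibrin through its intended target.

Normal blood would call for more caution. In short perfusions at arterial shear, fibrin on immobilised TF can remain partly FXIIa-dependent, and a selective inhibitor may remove more fibrin there than on collagen alone. Labs differ on this, so check it with a reference FXIIa blocker if you move to normal blood. That explanation requires factor XII, however, and your off-target reading stands.

1. Confirm the genotypes and matching solvent concentrations in your records.
2. Repeat the perfusion over a range of compound concentrations.
3. For each animal, subtract treated fibrin coverage from vehicle coverage, and report the baseline alongside the difference.
4. Examine platelet coverage, because an antiplatelet effect could also lower fibrin.
5. Compare the concentrations active under flow with those that inhibit each purified protease, allowing for plasma protein binding.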